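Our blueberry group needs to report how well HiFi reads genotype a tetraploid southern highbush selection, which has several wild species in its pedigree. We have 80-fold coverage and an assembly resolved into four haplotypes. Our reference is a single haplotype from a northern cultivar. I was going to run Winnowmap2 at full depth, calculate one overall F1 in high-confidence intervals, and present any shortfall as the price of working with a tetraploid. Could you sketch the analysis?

That single score could blame ploidy for errors caused by the reference and the aligner. Your selection probably has sequence that the northern haplotype lacks. Reads from it can pile onto similar repeats inside your intervals with top mapping quality, and the resulting false variants can outweigh dosage errors. How much this matters depends on repeat content and structural divergence, so separate the causes as follows.

1. Establish the true variants by aligning all four haplotypes to the reference with minimap2. Use asm5 for close haplotypes or asm20 for more distant ones. Your intervals should be one-to-one in every haplotype.
2. Map reads with minimap2 as the default and Winnowmap2 alongside. Their equal performance on human data is a poor guide to divergent plants, where you should anticipate a lower F1 from Winnowmap2. This is not firmly established, and using minimap2 for truth may give it an edge, so measure the difference.
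3. Genotype with GATK HaplotypeCaller at ploidy four. Require quality by depth of at least 2, or 5 for single-base indels. Avoid diploid-trained DeepVariant, which can miss over half of single-copy alleles in a tetraploid.
4. Downsample to several depths. For each aligner, give precision P, recall R and F1 = 2PR/(P+R), splitting SNVs from indels and allele detection from dosage-correct genotypes.
5. Classify the failures. Good detection with poor genotypes points to dosage. Dense patches of false SNVs despite good recall point to mismapping. Dispersed single-copy indels that accumulate with depth point to sequencing artifacts.
6. Above all, test mismapping directly. Generate simulated reads from your assembly at roughly 10-fold and 30-fold. Process the full sets, then only reads drawing over half their bases from one-to-one regions. Mismapping is confirmed if the filter restores precision and removes its decline with coverage. Some recall may be sacrificed.
7. In that event, experiment with a southern highbush reference, stricter intervals or a pangenome including related haplotypes. Score again afterward, because none is guaranteed to help.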